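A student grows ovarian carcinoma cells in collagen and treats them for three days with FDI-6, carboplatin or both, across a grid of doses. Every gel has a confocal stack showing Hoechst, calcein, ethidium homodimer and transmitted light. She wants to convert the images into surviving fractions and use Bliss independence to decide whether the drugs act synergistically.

**1. Most people would first count nuclei and subtract ethidium-positive cells. What can go wrong?**

High-dose FDI-6 can leave about half the cells without visible Hoechst signal, while ethidium flags very few. These cells vanish from the count and appear to have been killed. Separately counted nuclear fragments push the other way. Because both errors can vary across the grid, they can create or conceal synergy.

**2. How should she obtain surviving fractions?**

She should outline calcein bodies without nuclear seeds, then assign DNA pieces to them, retaining bodies that receive none. Survival, S, is the calcein-positive, ethidium-negative count divided by its vehicle equivalent. Inseparable colonies are tallied and sized separately. After checking against blinded manual counts, she can compare combination survival with the Bliss expectation, S(A) × S(B).

**3. What belongs beside the synergy score?**

Each dose pair needs its fractions of cells with fragmented and undetectable nuclei. Evidence for signal loss is limited to one compound at high concentration, so she should verify it with another DNA dye after fixation. Calcein-positive survivors may also be unable to divide.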